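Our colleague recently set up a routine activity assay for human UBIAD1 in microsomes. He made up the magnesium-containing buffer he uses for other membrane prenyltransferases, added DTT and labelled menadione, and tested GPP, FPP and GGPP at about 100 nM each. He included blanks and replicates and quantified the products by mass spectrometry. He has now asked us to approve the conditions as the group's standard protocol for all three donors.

Borrowing the family's magnesium buffer is normal practice, but here it handicaps one donor while helping the others. GGPP yields the most MK-4 when no magnesium is supplied, whereas GPP and FPP yield more product with increasing amounts, up to 30 mM. Blanks and replicates cannot expose that bias.

Before approval, he should assay every donor with 0, 0.1, 1, 10 and 30 mM MgCl₂ and write each one's best level into the protocol. Because evidence from different groups conflicts, the protocol should also require magnesium and pH checks on each new preparation.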